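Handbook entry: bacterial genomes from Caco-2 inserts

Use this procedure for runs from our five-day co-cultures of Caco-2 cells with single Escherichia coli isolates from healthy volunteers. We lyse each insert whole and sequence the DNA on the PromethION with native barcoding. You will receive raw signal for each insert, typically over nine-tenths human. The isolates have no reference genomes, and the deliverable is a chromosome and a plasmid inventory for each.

Native barcoding preserves E. coli's Dam methylation, which human DNA lacks.

1. Basecall with 6mA detection into BAM, because FASTQ export usually strips modification tags.
2. Separate human-aligned reads, but do not assemble yet, because leftover human repeats can create bogus plasmids and knotted contigs.
3. Retain leftovers methylated at half or more of their confidently called Dam sites (minimum three called), because this identifies bacterial molecules without a reference.
4. Verify that human-aligned reads rarely pass, since the threshold is tentative, then assemble the retained set.
5. Before recording a plasmid as absent, search the rejects and run PCR, because small ones can be missed.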